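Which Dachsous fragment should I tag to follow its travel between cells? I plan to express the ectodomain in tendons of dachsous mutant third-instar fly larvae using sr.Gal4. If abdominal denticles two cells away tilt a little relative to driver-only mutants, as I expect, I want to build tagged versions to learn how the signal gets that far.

That tilt alone would not show that the signal gets that far. Similar weak shifts appear without Fat, the binding partner, and are likely nonspecific. One cell is the best bet in this skin.

Raise fat mutants alongside your dachsous mutants, each with driver alone and driver plus the same ectodomain construct, on matched backgrounds. Identify rows from cell outlines and score blind. For every row and larva, divide the anterior-pointing count minus the posterior-pointing count by all denticles, including sideways ones.

Check that tendon neighbours show no clear repolarisation without Fat. Subtract each mutant's own baseline, then try subtracting the fat mutant's shift from the dachsous mutant's, with a confidence interval across larvae. That last subtraction assumes comparable, additive nonspecific effects.

Relay becomes plausible if row 0 clearly exceeds the control in the direction row 1 turns, or row 6 does so following row 5. An equal tilt in the control means yours does not count as range. Put your effort into these crosses, and postpone the tagging until you have a distant response to explain.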